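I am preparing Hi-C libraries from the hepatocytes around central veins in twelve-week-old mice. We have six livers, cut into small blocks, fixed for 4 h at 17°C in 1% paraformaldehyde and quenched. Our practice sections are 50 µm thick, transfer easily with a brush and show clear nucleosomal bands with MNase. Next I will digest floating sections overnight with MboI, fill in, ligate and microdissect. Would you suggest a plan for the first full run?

Hi-C contacts arise when MboI cuts crosslinked chromatin and neighboring ends are ligated, so uncut nuclei contribute almost nothing useful. Expect poor cutting at 50 µm. Your MNase bands support the fixation, but that enzyme works at thicknesses where MboI struggles.

Recut the blocks at 8–10 µm. With your fixation, these sections will hold through lysis, 1.2% SDS for 1 h at 65°C, and 1% Triton X-100 for 15 min at 37°C. Before microdissecting, confirm on a gel that MboI produces a shorter smear and ligation restores a sharp high-molecular-weight band.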